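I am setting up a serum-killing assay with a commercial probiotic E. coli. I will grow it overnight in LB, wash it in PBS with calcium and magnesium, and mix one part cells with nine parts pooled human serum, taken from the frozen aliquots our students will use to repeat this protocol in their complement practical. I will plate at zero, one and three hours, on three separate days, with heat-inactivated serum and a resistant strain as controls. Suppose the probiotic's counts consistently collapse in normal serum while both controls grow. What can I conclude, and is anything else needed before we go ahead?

That result would show that the probiotic is killed by a heat-labile activity in your pooled serum, very probably complement. The main risk in this design is the dense inoculum. An undiluted overnight culture would put a few hundred million cells in each millilitre of the mixture, and enough bacterial surface can use up complement, letting a sensitive strain survive and regrow. That error produces false resistance, however. A consistent collapse would show that 90% serum has enough activity for the load you are using, and fewer cells should only make killing easier.

Starvation or iron restriction is a poor explanation, because the same probiotic grows in heat-inactivated serum, which has essentially the same nutrients and transferrin. That control also argues against washing damage or antibiotics carried over from a donor. Antibodies could clump cells and lower colony counts without killing them, but they largely survive standard heat inactivation, so clumping should affect both tubes. Growth of the resistant strain shows that the serum is not indiscriminately toxic.

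Timing seems sound too. Stationary-phase cells tend to be harder to kill, which again works against the result you describe, and the three-hour sample allows for slow killing or early regrowth. Complement can fade in storage, but you are testing the very aliquots the students will use, on three separate days. Heating does not identify the pathway involved, and one pool cannot establish how the strain behaves in every person, though the practical depends on neither claim.

Go ahead as planned, with nothing added. If the counts behave as you suppose, you can describe the strain as serum-sensitive under these conditions, consistent with complement-mediated killing, and give the students the same protocol.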